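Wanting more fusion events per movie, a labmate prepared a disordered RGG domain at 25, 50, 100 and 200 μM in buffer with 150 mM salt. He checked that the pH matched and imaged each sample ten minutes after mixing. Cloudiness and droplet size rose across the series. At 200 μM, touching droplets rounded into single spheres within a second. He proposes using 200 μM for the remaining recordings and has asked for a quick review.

Turbidity depends on both the size and the number of droplets, so it cannot by itself identify a sample that fuses. This matters most when an aggregation-prone domain is dissolved from powder into low-salt buffer. High concentrations can then trap it as tiny, adhering droplets, sometimes with reduced cloudiness, and the remedy is to dilute and search for fusion lower down.

Here, droplets in the most concentrated sample merge within a second. Growth has plainly not stalled, and the steady increase in size agrees with that. These condensates behave as freely equilibrating liquids, for which more protein above saturation means more dense phase. The ordinary volume-fraction relation, (C − Csat)/(Cdense − Csat), is a sensible guide, with C, Csat and Cdense denoting the total, saturation and dense-phase concentrations.

He should go ahead at 200 μM, with no additional dilution screen. He should keep the buffer and sample age unchanged, use a frame rate that captures several images during each merger, and analyze isolated pairs.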